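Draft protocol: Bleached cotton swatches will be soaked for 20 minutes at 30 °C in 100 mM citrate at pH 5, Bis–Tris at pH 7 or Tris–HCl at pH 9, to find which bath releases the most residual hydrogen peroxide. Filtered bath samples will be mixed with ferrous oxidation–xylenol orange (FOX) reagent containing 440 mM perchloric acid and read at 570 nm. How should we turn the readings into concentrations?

Comments: The solutions being ranked are also ingredients of the test that ranks them. In any such arrangement, a solution can win by enhancing the signal without containing more analyte.

Here the citrate and Tris baths might gain an unearned lead, since cumene hydroperoxide reads roughly 40–50% higher in them than in this Bis–Tris buffer. Hydrogen peroxide may behave differently, and with the cause unknown, only measurement will tell.

Excess acid does not make FOX independent of sample buffer or pH. Even within Tris, the response can double between pH 8 and 10. Calibrate each bath separately:

1. Reserve some of each buffer batch, and prepare a blank and fresh hydrogen peroxide standards in it.
2. Mix 30 µL of each standard, blank or sample with 150 µL of reagent, and read after 15 minutes at room temperature.
3. Fit the linear region for each buffer. Differences in slope will show whether the concern applies.
4. Subtract the appropriate blank from each sample, divide by that buffer's slope, and rank the resulting concentrations.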